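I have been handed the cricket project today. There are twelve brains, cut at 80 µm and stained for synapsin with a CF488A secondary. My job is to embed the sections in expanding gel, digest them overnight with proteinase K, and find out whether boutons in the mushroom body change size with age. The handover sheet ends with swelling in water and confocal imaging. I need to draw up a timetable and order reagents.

I should start with how much light I will have. Gelation and digestion will cost me dye, and tripling each dimension will dilute the rest 27-fold. Following the sheet could leave bouton edges too faint to measure.

My instinct says that antibodies are wasted on digested tissue, but cleavage need not remove every binding site. Some epitopes may even become easier to reach, and anchored pieces of primary may capture new secondary.

So I will order enough for two rounds and add at least four days. After digestion, I will rinse away the enzyme with PBS, repeat the primary exactly as before, wash, and give the secondary at 1:250 for two days at 4 °C. Washing and swelling come last.

The evidence is only qualitative and from bees, so I will first split one brain among single staining, full restaining, secondary-only restaining and a control that never sees primary, cut from spare unstained tissue. I will compare background-subtracted means at matched settings and depths, multiplied by each gel's expansion factor cubed. If I gain only background, I will drop the repeat.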